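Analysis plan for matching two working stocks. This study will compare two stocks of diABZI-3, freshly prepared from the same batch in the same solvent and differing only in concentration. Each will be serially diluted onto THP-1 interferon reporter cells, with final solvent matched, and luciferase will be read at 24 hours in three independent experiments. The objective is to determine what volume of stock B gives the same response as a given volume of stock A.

Choice of endpoint. Relative potency from an accumulating reporter can vary with incubation length when the samples contain different agonists whose curves shift unequally. For example, the separation between diABZI-3 and SR-717 in this cell line increases approximately 70-fold from hour 8 to hour 24. Comparisons of that type call for early and late curves.

Here both samples contain the same molecule. Wells receiving equal final concentrations will behave alike whichever stock supplied them. Any fall in EC50 over time multiplies both midpoints by the same factor, which cancels on division. The scheduled 24-hour reading is therefore sufficient.

Curve fitting. Dose will be expressed as the equivalent volume of undiluted stock per well. Both stocks will be run on the same plate, together with vehicle controls. Luminescence will be fitted against log dose with a four-parameter logistic model, separately for each experiment.

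Acceptance. Each series must define its lower and upper plateaus. The two curves should have matching slopes and plateaus, as expected for dilutions of one substance. A failure will prompt inspection for pipetting error, precipitation or plate effects, followed by a repeat. Accepted pairs will be refitted with a common slope, top and bottom.

Estimation. For each experiment, R will equal the half-maximal volume of stock B divided by the half-maximal volume of stock A. The three values of log R will be averaged. The 95% confidence interval will be the mean ± 4.30 × s/√3, where s is their standard deviation. The mean and its limits will then be converted back to the original scale.

Reporting. The record will give R, its interval and the assay conditions, including the incubation time. The study will proceed with one endpoint, and R volumes of stock B will be used in place of one volume of stock A.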